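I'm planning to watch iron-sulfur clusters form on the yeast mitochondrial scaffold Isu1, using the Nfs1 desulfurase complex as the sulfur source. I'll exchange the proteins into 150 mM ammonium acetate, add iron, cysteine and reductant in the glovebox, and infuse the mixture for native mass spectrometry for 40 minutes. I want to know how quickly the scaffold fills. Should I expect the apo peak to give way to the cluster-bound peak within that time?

You can't predict that until you know whether your proteins work in the spray buffer, because it is also your reaction buffer. Ammonium acetate inhibits IscS-driven cluster assembly on *E. coli* IscU. That may or may not carry over to yeast proteins at your acetate concentration, but if it does, healthy proteins will look slow or dead. The spectra alone won't distinguish those cases, so proceed as follows.

1. Prepare three anaerobic buffers: your intended ammonium acetate, ammonium formate at the same concentration, and 50 mM Tris with 150 mM NaCl. Bring all three to the same measured pH, using 8.0 as a starting point.

2. Set up the reaction in each, with identical protein, iron, cysteine and reductant concentrations.

3. Follow absorbance at 456 nm without oxygen for about 25 minutes, or longer to cover your planned run. The gap from the Tris curve shows the net cost of each volatile buffer, whether from slower assembly or faster decay.

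4. If you need an alternative to acetate, start from what works for *E. coli*: anaerobic 200 mM ammonium formate at pH 8.0, with 10 µM zinc-depleted IscU, 0.2 µM IscS, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT. It gives less optical cluster signal than a typical Tris/NaCl recipe, and the cluster decays over time. Test your yeast version optically, including any partner proteins it needs.

5. Plan to read the MS time course as a trend alongside the absorbance curve. A species' share of the ion signal need not equal its share in solution.

Then let the curves choose. Keep acetate if it matches Tris/NaCl, and infuse in formate if that clearly beats acetate. If both lag equally, react in Tris/NaCl and exchange timed samples into 250 mM ammonium acetate, pH 8, for spraying.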